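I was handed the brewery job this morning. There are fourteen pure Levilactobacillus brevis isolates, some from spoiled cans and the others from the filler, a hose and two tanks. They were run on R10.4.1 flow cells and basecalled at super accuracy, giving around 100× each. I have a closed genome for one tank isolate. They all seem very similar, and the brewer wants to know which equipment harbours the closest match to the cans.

A rushed distance table could blame the wrong equipment. Clair3's `--haploid_precise` may remove real SNPs that it takes for heterozygous. If only some carriers lose one and I fill in the reference base, I invent a difference. If all lose it, the hose and filler might look identical, and recounting Clair3's positions won't tell me. Keeping every heterozygous call would leave me with even more mistakes.

I therefore need BCFtools to propose sites too. I'll filter each caller by its own quality distribution and about 0.8 frequency, take the union, and tally bases across all fourteen isolates. Anything without a clear majority on both strands gets N. I'll inspect disagreements with the haploid flag off, rescuing calls only when BCFtools and the tallies back them.

Should I mask all repeats? That would cost me scarce SNPs, so those with unique alignments and normal coverage stay.

I only know of this mislabelling in Enterobacterales, and I can't assume mapping beats assembly here. I'll start with mapping, request some Illumina data to judge both, and check any close match in polished assemblies before naming a source.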